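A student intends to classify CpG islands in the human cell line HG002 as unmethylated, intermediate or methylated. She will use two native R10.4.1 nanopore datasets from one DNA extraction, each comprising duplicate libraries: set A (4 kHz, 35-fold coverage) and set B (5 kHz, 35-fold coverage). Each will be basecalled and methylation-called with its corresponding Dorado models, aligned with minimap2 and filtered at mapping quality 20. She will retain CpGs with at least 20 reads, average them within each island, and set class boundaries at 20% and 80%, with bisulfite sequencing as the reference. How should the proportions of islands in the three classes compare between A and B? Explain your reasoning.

It helps to follow one DNA molecule. Its methylation pattern is fixed at extraction, when it is separated from the enzymes that could change it. It then sits in buffer, undergoes end repair and adapter ligation, and waits for a pore. Since 5-methylcytosine is stable throughout and there is no PCR, it arrives with its marks essentially intact. Both sets draw on that same pool, so culture drift cannot separate them.

At the pore, the molecule meets the same R10.4.1 chemistry, with the current sampled 4,000 or 5,000 times per second. The matched models account for this, although their calibration may differ by roughly a few percentage points. That would move only islands close to 20% or 80%, and most lie well clear of these boundaries, particularly the large unmethylated group. The 20-read filter could also retain slightly different CpGs, but at equal 35-fold coverage most will pass in both, and averaging within islands dampens the difference.

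You should expect nearly identical proportions in A and B, probably within a percentage point or two as a rough estimate. Unmethylated islands should form the largest class, with smaller intermediate and methylated classes. Both sets should agree closely with bisulfite sequencing, with disagreements concentrated near the boundaries.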